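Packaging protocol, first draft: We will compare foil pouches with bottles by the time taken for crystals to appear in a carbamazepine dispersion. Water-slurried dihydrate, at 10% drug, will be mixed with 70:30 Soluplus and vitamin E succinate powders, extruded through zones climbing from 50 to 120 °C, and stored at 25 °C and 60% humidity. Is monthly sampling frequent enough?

Comments: The schedule assumes a crystal-free start, yet the process warms a quickly changing solid alongside a slowly softening one. A passing form can vanish before it is trapped. Here the dehydrated drug probably loses its disorder near 85–90 °C, before the polymer can absorb it. Expect crystals on day zero, leaving no onset to time in either package.

The hydrate needs to meet a carrier that is already molten.

1. Melt polymer and plasticizer alone at 140 °C, then cool the melt to about 60 °C.
2. Feed the dihydrate separately, right before a 90° kneading block, and keep the remaining barrel at 60 °C.
3. Confirm by polarized light that the strands are free of crystals before packing.
4. Since storage stability is unknown, sample weekly at first, and move to monthly if nothing changes.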